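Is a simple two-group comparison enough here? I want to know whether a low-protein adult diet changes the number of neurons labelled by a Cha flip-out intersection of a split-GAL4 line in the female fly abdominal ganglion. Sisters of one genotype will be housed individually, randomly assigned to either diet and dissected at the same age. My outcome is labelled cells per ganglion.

Both groups share one genotype and reporter, and no parent count enters your question. Trouble arises when intersections are treated as portions of a separately counted parent, since in this ganglion their sum can approach twice that count. You are making no claim about membership of the parent.

Image both groups identically, count blind to diet, and give each group's mean, spread and number of flies. Go ahead with the ordinary comparison, reporting the difference in labelled cells with a Welch confidence interval.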